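An inducible transposon plasmid is meant to keep its DNA-moving enzyme idle until a bacterial mutant library is wanted. With a hyperactive enzyme, however, cultures can die out before induction, probably because trace expression damages the plasmid or essential genes.

A sugar-supply deletion is likewise meant to strip E. coli of the receptor for the antibacterial protein colicin N. The cells nevertheless lose potassium almost normally, possibly because a few receptors are enough. Neither intervention guarantees the zero that it promises.

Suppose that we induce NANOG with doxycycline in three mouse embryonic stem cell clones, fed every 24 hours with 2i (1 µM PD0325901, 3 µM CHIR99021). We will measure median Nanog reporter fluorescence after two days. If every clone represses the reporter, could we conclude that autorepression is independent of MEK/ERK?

That inference relies on an unverified shutdown, and residual activity can have large effects over days. With 2i as the leaky switch and ERK as the enzyme, a dependent response would pass for an independent one.

The conclusion would be unsafe. CHIR can restore phosphorylated ERK from about eight hours after feeding, even in uninduced cells, while PD alone sustains suppression and abolishes autorepression. Agreement between labs is incomplete, so test our clones as follows.

1. Adapt cells for two passages in serum/LIF with no inhibitor, 1 µM PD, 3 µM CHIR, or both.
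2. Blot phosphorylated and total ERK at 1, 4, 8, 12, 16 and 24 hours after each feed.
3. Confirm induction, and calculate 1 − (induced/uninduced) within each medium.
4. Treat PD alone as the main test, accepting independence only if repression survives verified suppression.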